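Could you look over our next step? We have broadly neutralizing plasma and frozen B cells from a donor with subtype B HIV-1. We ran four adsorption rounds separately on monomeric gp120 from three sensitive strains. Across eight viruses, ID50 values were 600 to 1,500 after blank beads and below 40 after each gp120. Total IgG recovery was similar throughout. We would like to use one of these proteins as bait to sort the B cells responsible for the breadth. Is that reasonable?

Adsorption removes the antibodies that bind the particular protein on the beads. That makes interpretation difficult when neutralization stays behind, since N332-supersite antibodies can escape monomeric gp120 and be mistaken for apex, interface or gp41 antibodies. Laboratories differ on how often this occurs, and comparing adsorption with glycan knockouts is how you would check it in a cohort.

Your titers, however, fell below 40 with every gp120. There is no appreciable surviving activity to explain, so the ordinary reading holds. The antibodies responsible for breadth bind these monomers, and you can go ahead with the sort.

1. Record blank-bead ID50 divided by adsorbed ID50 for each virus. Your ratios all exceed 15, comfortably beyond the twofold threshold. Report them as lower bounds. The similar IgG recovery argues against nonspecific antibody loss.

2. Choose any of the three proteins, preferably from the lot used on the beads, because glycosylation can vary between preparations.

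3. Label it separately with two fluorophores, and confirm with control antibodies that labeling has preserved binding.

4. Set gates using cells from an uninfected donor. Sort single, live, IgG-positive memory B cells that bind both probes.

5. Recover paired heavy and light chains, express the antibodies and screen for neutralization. Expect many binders to be narrow or non-neutralizing, as is normal with gp120 bait.

6. Run the promising clones against the same eight viruses, and see whether they reproduce the plasma's pattern, alone or in combination.

For now, describe the activity as gp120-adsorbable. Depletion does not identify the site or exclude apex or interface dependence, but you do not need to know the site to choose this bait. You can map it once you have the antibodies.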